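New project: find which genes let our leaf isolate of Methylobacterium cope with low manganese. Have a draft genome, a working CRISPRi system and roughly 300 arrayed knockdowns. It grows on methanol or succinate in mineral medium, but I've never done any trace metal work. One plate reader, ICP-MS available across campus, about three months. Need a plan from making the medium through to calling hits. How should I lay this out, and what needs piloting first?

I'd screen every knockdown on succinate at low and replete manganese, then retest hits on methanol. Pilot the limitation first, because getting manganese low enough is the likeliest obstacle.

1. In weeks 1 and 2, make the medium using ultrapure water and plasticware. Stir the buffer, phosphate, nitrogen and succinate with Chelex (about 10 g/L) for a few hours, remove the resin, reset the pH and filter sterilise. Add high-purity magnesium, calcium and trace metals afterwards, holding back manganese, iron and zinc. Even 1 µM iron can hide a low-manganese defect, possibly by substituting in enzymes. Check the finished medium by ICP-MS, and make enough for the whole screen.

2. In weeks 3 and 4, find the least iron and zinc that permit measurable growth. Then grow the control strain with 0 and 1 nM to 1 µM added manganese, at 28 to 30 °C, over two passages. Choose a level that slows growth by about 20 percent. If nothing does, passage again or lower the background before trying a chelator, which will affect other metals.

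3. Pilot the controls alongside. Use non-targeting guides, an essential-gene guide and, if your genome has one, a knockdown of mntH or a manganese ABC importer. Iron may not mask defects in Methylobacterium, so compare that knockdown at minimal and normal iron, as the control strain alone can't tell you. Check clumping and edge evaporation, and protect the inducer from light if it's anhydrotetracycline.

4. Screen in weeks 5 to 8. Preculture with inducer in the low-metal medium, then dilute to about OD 0.01 in both conditions. With six non-targeting wells per plate and water in the edges, that's twelve plates per replicate. Run three independent replicates in a humidified shaker, reading three or four times daily for two to three days, so one reader suffices.

5. Calculate each strain's log ratio of low to replete growth from area under the curve, normalised to plate controls. Shortlist those three control standard deviations below the control mean in at least two replicates, flagging strains that are sick in both conditions.

6. Use the last month for second guides, full growth curves, separate manganese, iron and zinc add-backs, and cellular ICP-MS on the best few. Keep hits that iron also rescues, and test their link to manganese by whether importer knockdown worsens them. Check operons, since CRISPRi also silences downstream genes.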